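Tracer injections are meant to sort young mouse cortical neurons by where their axons go. Cells labelled from lower brain regions form one class, and the remainder are assigned to the other. Small injections miss the earliest-born neurons, however, so this rule can reverse the classes' apparent birth order.

A fluorescent marker in a mixture of three or more plasmids is meant to identify cultured cells expressing the whole set. For unknown reasons, many marked cells fail to express at least one plasmid, so output per fully equipped cell is understated.

Both methods credit a tool with more complete coverage than it achieves.

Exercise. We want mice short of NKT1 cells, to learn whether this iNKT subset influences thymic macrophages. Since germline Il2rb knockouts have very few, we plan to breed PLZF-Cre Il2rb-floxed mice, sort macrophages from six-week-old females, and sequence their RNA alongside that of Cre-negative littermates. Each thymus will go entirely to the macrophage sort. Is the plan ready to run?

Solution. The design depends on an intervention reaching a population that nobody will examine. Members reached late, or never, go on working, and the population then seems unimportant.

Like the tracer, Cre can miss an early group. Like the plasmid marker, the mouse's genotype is being asked to vouch for what each cell expresses. Unchanged macrophages would be read as independence from NKT1 cells that were there all along. Unlike the labelling cases, even a successful hit may be insufficient, because protein outlasts its gene.

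The plan needs changing. PLZF-Cre deletes Il2rb late and incompletely, and deleted cells keep some of its product, CD122. That is probably why iNKT numbers, stages and subsets stay normal. Pilot another model, such as the earlier CD4-Cre, remembering that it also affects regulatory T cells. Measure deletion and surface CD122 at stages 0 to 3, and commit to sequencing only if the protein disappears early and NKT1 counts really fall.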